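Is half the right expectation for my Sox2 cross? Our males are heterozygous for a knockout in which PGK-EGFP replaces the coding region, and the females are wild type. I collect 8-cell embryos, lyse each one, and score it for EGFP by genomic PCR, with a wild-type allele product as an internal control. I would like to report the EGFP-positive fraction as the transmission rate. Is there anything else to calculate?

Yes, expect half, and the positive fraction is your transmission estimate.

Stage would matter if you were calling carriers by their glow. A PGK cassette can follow the timing of the gene it sits in, becoming visible around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2. For a fluorescence screen, you would first look up when that particular host becomes strongly transcribed by the embryo. Your 8-cell carriers would probably look dark under the microscope.

However, you are scoring by genomic PCR. The cassette's DNA is there from fertilisation and amplifies whether or not it is being expressed, so you need neither a timing correction nor a later collection.

Divide the number of EGFP-positive embryos by the number successfully genotyped. Treat reactions with neither product as failures, and include the usual blanks and a known carrier sample. Report the fraction with a binomial confidence interval, and use an exact binomial test against 0.5 if you want a formal check of Mendelian transmission.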